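Dear student,

A neuroscientist would naturally assume that selecting time points by one rule makes recorded and simulated grid cells comparable. Yet keeping the busiest moments reveals the doughnut-shaped activity pattern best in recordings, while random picks favour simulations without oscillations. Busy moments probably carry signal in the former and noise in the latter.

A chemist might likewise trust one mild acid treatment to release lipid A from the surface molecules of several bacterial strains. One strain can resist, possibly because its core sugars differ, and give a misleadingly small yield. In both cases, uniform handling hides a preference. Now consider your project.

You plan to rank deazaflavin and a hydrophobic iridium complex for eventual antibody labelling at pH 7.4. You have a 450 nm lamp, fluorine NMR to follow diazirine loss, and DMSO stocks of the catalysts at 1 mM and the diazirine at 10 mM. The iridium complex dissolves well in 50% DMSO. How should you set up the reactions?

It would be convenient to let one competitor's solubility decide the medium for both. The solvent would then act like the selection rule or the acid, and you might reject the candidate it disadvantages. Only chemistry tells us which that is. Under light, deazaflavin turns DMSO into dimethyl sulfone, hastening its own breakdown, so it looks too weak in 50% DMSO. Longer treatment helps with stubborn lipid A, but extra light cannot restore a spent catalyst.

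Instead, add 10 µL of diazirine stock and 10 µL of deazaflavin stock to 980 µL of phosphate-buffered saline, leaving only 2% DMSO. Sparge with argon for 10 minutes, then irradiate for 1, 2, 5 and 15 minutes. Run iridium in 1:1 DMSO/water, ideally try each catalyst in the other's medium, and give most weight to buffer, where your antibody will be.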